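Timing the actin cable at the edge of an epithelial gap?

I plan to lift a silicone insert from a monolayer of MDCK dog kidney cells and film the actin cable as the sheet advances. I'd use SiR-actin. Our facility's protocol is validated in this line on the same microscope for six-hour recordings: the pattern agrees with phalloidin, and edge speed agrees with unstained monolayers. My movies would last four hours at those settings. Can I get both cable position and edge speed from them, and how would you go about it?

Yes, both can come from the same movies.

A familiar actin probe can let you down when you carry it into an organism with a very different actin. In the living archaeon Ca. Lokiarchaeum ossiferum, SiR-actin and FastAct_X give almost no staining. Original FastAct does label those cells, but their protrusions grow at something like half the unstained rate in the resulting movies. You, however, have mammalian cells in which both the pattern and the very speed you want are validated under your conditions. That covers the dye, incubation and illumination together.

1. Seed cells around the insert in glass-bottomed dishes and grow them to confluence. Keep the seeding density consistent, because crowding affects migration.

2. Stain with SiR-actin at the facility's concentration and for its specified time, using the same medium and any additives in the protocol.

3. Lift the insert straight up, gently rinse off loose cells, and add the protocol's imaging medium, already warmed.

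4. Put the dish on the stage at 37 °C, with humidity and the carbon dioxide level your medium needs. Pick several fields along the edge, leaving room for the sheet to advance.

5. Record for four hours at the validated power, exposure and frame interval. Start every dish at the same delay after lifting the insert.

6. Correct any stage drift and outline the sheet in each frame. Locate the cable from intensity profiles drawn perpendicular to the edge.

7. For a roughly straight front, divide the newly covered area by the width of the field along that front. This gives the mean advance. Plot it against time and take the slope as edge speed.

8. Average the fields within each dish, and repeat with independently prepared monolayers.

Stay with SiR-actin and report cable position and edge speed directly from those recordings.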